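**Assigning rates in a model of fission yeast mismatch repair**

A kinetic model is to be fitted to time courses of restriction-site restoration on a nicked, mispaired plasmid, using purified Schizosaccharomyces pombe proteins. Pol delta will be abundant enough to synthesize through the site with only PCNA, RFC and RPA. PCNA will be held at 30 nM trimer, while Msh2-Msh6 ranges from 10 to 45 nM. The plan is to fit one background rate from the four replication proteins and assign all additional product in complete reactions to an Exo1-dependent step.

A single background rate is justified only if Msh2-Msh6 leaves strand displacement unchanged. In budding yeast, a slight excess over PCNA nearly stops this route to product, and some inhibition remains at about 0.4 per trimer. Nuclease restores product. Should the fission yeast proteins act similarly, a fixed background would bias the Exo1 rate downward and distort its apparent dependence on Msh2-Msh6.

Test this before fitting. Collect nuclease-free time courses for the core alone, the core with 45 nM Msh2-Msh6, and that mixture with about 300 nM PCNA. Accumulation that is lost with Msh2-Msh6 and rescued by PCNA confirms suppression. Track total cut DNA and mature product as separate observables, recognizing displacement product by its one slow, flap-bearing fragment.

If suppression appears, measure a reaction lacking only Exo1 at every Msh2-Msh6 concentration. A reasonable opening model is then

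v(Exo1-dependent, m) = v(complete, m) − v(no Exo1, m),

where v is the initial rate and m is the Msh2-Msh6 concentration. Add those matched time courses to the design, and let them determine the background at each concentration.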